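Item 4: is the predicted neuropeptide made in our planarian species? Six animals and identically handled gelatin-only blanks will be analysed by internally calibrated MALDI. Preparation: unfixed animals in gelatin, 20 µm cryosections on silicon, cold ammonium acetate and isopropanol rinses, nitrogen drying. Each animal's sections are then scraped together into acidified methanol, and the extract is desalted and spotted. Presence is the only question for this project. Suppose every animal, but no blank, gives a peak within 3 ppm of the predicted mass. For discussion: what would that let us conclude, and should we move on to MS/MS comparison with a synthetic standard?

Cryosectioning onto silicon followed by salt and solvent rinses is an imaging preparation, designed to remove salts and lipids while leaving analytes in place. In unfixed, soft tissue, rinsing may displace peptides or wash some away. Displacement would undermine a map, but these sections are pooled and only presence matters. Loss would undermine a negative result, but the supposed result is positive in all six animals. Neither concern calls for a different preparation.

Gelatin, matrix, solvents and desalting materials can all contribute peaks. Identically handled blanks lacking the signal make those sources unlikely, while internal calibration makes the stated mass accuracy credible. Because the animals are unfixed, there are no fixative cross-links or adducts to complicate the assignment. The peak can reasonably be attributed to something in the animals.

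Identification by accurate mass alone, however, works when the possible compounds are few, as with a purified product. A whole-animal extract contains many peptides, including protein breakdown products and possibly remnants of food. A different sequence with the same elemental composition would have exactly the same mass, and other compositions can fall within 3 ppm. Replication across six animals shows that the ion is reproducible, but an unrelated endogenous fragment would be equally reproducible. The result thus establishes an animal-associated ion consistent with the predicted neuropeptide, without yet establishing its sequence.

Fragmentation addresses that remaining gap. A synthetic standard bearing the predicted modifications shows which fragments should appear, and in roughly what proportions, on the same instrument. Agreement across an informative fragment series would strongly support the assignment, subject to the usual leucine and isoleucine ambiguity. Since the sequence was predicted for this species, such agreement would also make food an improbable source unless it contained the identical peptide. Localisation would add nothing needed for the stated question.

The project should move on to the MS/MS comparison, reporting the peptide as present if the fragments match and leaving the peak unassigned if they do not.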